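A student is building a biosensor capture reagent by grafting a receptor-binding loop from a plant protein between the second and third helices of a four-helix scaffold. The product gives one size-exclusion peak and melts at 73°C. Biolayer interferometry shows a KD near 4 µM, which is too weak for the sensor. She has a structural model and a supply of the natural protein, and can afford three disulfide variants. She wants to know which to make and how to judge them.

Melting curves and size-exclusion traces do not measure the fraction of molecules in the shape that binds.

**Question 1. How could such a stable protein have much affinity to gain?**

In a simple model, apparent KD = intrinsic KD / f, where f is the binding-competent fraction. A fully folded bundle can have shifted or splayed helices and thus a small f. If f were 0.02, raising it to 0.6 would tighten binding thirtyfold. Because helices are stiff, joining their far ends could realign the loop between them. A remote disulfide can therefore give more than a tenfold gain and outperform one beside the loop.

**Question 2. Which variants should she make?**

She should first set a target by mutating, in the natural protein, the contacts her graft lacks and measuring that KD. If her parent already matches it, she should expect less gain.

Next she should scan the whole model for interhelical pairs with Cβ atoms about 3.5–4.5 Å apart and χ3 near ±90°, preserving receptor contacts and residues that shape the loop. One variant should join the far ends of helices two and three, entirely within the scaffold. Another should sit near the graft junctions, and the last should tie the motif to another helix. Spending all three near the loop could leave the best binder unmade.

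**Question 3. How should she choose the winner?**

She should assay all three alongside the parent, scouting from 5 nM to 50 µM. Each protein then gets its own twofold series centered on its estimated KD, with time for slow dissociation. After excluding disulfide-linked dimers, she should treat a large gain as plausible and select by affinity and off-rate, regardless of which melts highest. She should compare the winner with her target and ideally solve the complex structure. Support for remote sites is limited and the mechanism is inferred, so only her measurements can show which location wins here.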